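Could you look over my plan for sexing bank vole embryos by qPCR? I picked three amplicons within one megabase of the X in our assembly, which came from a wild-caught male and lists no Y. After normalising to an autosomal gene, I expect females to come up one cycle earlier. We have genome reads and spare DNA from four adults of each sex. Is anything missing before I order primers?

First establish that females carry that megabase. Your reference animal had a Y, and long stretches of it could have been assembled into the X. Three neighbouring amplicons could all share that error.

Map the adults' reads, divide each animal's depth by its autosomal mean, and plot windows along the X, retaining zeros. Read the female:male ratio locally, because the chromosome as a whole can average about two despite a Y insert.

A ratio near two supports your one-cycle prediction. A ratio near one predicts equal Ct values and is useless for sexing. Below about 0.3, treat the region as candidate Y, especially if every male has coverage and every female has little. A single-copy Y target should give no specific product in females and appear in males about one cycle after your two-copy reference, at ideal efficiency.

Some real Y exceeds 0.3, so avoid targets with intermediate ratios. Finally, run each primer pair on the eight adults. Male-only amplification confirms a Y candidate, and only pairs that show the expected twofold dose should serve as X assays.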